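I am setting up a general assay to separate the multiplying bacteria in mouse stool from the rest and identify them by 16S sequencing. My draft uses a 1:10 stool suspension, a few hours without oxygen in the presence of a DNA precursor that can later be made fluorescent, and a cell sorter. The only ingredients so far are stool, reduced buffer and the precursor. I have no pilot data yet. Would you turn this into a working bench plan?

Incubate the bacteria in 50% reduced BHI broth and 50% stool supernatant. With stool and buffer alone, you should expect practically nothing to sort, apparently because the diluted extract does not sustain DNA synthesis. Half broth retains some of the native material while giving a signal comparable to full broth.

**Prepare the cells.** Under anaerobic conditions, break up fresh stool 1:10 in PBS containing 1 mg/mL L-cysteine. A one-minute spin at 700 × g removes solids, and a three-minute spin at 6,000 × g brings down the bacteria. Set the supernatant aside, then wash and resuspend the bacteria in reduced PBS.

**Label them.** Make the 1:1 medium from that supernatant and autoclaved, reduced BHI with hemin. Dilute the cells tenfold into it, add EdU to 20 µM, and hold anaerobically at 37°C for three hours. Higher doses offer little benefit. Set up one parallel tube without EdU and another with EdU in broth only.

**Develop the signal.** Use 40% ethanol for fixation and 5 µM far-red fluorescent azide for the click reaction in every tube. Wash, then stain total DNA with SYBR Green.

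**Measure before sorting.** Take the percentage of DNA-stained cells that are positive and deduct the no-EdU percentage. Multiply this, as a fraction, by event rate and recovery to get cells collected per second, then divide your target by that number. A signal confined to the broth-only tube points to the medium. The recipe has a narrow basis in healthy mice from one laboratory, so for different material try broth at 0, 25, 50, 75 and 100%, and adopt the smallest amount that nearly matches full broth.

**Sequence and interpret.** Submit cells from before incubation, all cells after incubation, sorted positives and a sheath fluid blank. Compare positives with the post-incubation sample, because the procedure itself changes composition. The assay reports replication potential outside the animal and favors plentiful, fast-growing organisms. Verify that a taxon can incorporate EdU before calling it inactive.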